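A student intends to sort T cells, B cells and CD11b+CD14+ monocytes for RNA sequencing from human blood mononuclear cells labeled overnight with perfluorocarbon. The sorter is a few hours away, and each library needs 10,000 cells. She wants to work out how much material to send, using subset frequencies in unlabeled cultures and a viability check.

The monocyte gate depends on CD14 after labeling and transport.

**Why does that matter?** With at least one such protocol, the measured human CD11b+CD14+ fraction falls about tenfold, although viability barely changes.

**What should she budget?** She should provisionally assume 5–12% of the unlabeled frequency. At a 10% baseline, 10,000 / (0.10 × 0.05) gives two million live leukocytes before sorting losses.

**Will sending more settle it?** No, because the sorted cells may be unrepresentative. She should first bead-count monocytes independently of CD14 in matched labeled and unlabeled cultures, then choose her gate and input.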